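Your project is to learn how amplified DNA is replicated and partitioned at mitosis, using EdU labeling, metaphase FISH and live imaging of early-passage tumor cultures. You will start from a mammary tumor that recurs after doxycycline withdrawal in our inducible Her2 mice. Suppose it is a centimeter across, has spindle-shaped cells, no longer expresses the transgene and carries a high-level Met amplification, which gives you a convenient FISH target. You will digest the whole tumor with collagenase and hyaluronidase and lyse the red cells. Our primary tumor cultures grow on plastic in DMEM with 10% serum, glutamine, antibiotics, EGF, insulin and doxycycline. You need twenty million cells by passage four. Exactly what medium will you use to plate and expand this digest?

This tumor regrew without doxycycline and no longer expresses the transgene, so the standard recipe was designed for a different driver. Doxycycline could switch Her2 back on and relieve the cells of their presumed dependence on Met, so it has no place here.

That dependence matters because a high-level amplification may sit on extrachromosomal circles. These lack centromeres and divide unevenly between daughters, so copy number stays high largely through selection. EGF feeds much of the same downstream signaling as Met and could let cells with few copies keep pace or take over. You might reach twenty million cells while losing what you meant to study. That is only a possibility, however, and selection for Met requires first that the receptor be active. What activated it in the mouse? Stroma can supply its ligand, HGF, and that supply will be diluted or lost in culture. If these receptors still need ligand, the amplified cells could stall while other cells fill the dish.

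Copy number cannot tell me whether they do. Experiments have found that some such tumors barely proliferate without HGF, even with serum, EGF and insulin, and that amplified cultures can be established with EGF present. The evidence for needing HGF is thin and results differ between labs, since other amplified lines grow without it. With one digest, I would supply the ligand and test the need.

I would plate and expand in DMEM with 10% serum, 1% glutamine stock, 1% penicillin/streptomycin, 10 ng/mL EGF, 5 µg/mL insulin and 250 ng/mL recombinant HGF from the first plating, with no doxycycline. Keep a small parallel dish without HGF to compare growth, and check Met FISH at passage two against the fresh digest. I am fairly confident this is the safer starting medium, though unsure whether this particular tumor will prove ligand-dependent.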